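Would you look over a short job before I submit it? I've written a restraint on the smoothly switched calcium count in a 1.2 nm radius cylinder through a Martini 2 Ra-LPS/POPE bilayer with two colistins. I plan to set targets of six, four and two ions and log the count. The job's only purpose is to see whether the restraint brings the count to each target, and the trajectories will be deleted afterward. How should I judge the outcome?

Most people would simply plot the count against time with a line at the target, and that is the right test here.

More care is needed when windows like these are turned into free-energy profiles and compared across peptide loadings. Calcium depletion freezes this Martini 2 patch, and colistin makes it freeze at milder depletion, so equal counts need not mean equal physical states. You, however, are asking only whether the count gets where you send it. You can read that straight from the log, whether the neighboring sugars and water are moving or not.

Choose a tolerance before you start. For each of the three runs, drop the initial approach, average the remaining count, and compare the average with the target. Expect fractional values, since the switching function gives partial weight to ions near the edge. Make sure that the input and the log use the same units, because a count N corresponds to a density of N/(πr²), and your area is about 4.52 nm².

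Submit the job as it stands, and pass the restraint when all three counts settle within tolerance.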